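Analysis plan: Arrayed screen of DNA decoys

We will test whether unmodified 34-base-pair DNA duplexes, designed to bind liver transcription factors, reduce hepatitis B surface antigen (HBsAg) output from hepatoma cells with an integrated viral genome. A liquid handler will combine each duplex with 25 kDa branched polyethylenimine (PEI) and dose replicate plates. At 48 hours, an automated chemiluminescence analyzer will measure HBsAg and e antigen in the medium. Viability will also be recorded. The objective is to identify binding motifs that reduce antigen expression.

Reference wells. Every plate will carry PEI complexes of unmodified 34-base-pair duplexes lacking the motifs, at the decoys' dose and PEI-to-DNA mass ratio. Short duplexes in branched PEI can themselves reduce HBsAg secretion by roughly half, so an untreated reference could make every decoy a hit. The loss occurs in the culture and will register on any analyzer. Free duplex, polymer alone and plasmid complexes do not reproduce it and will not serve as references.

Primary outcome. The motif-specific effect will be 1 − T/C, where T is the decoy's mean HBsAg concentration and C is the same plate's reference mean. This treats the effects as multiplicative, so both will also be tabulated against untreated wells. Since evidence on the background's size is sparse, a pilot titration will establish it locally.

Confirmation. Hits must lower viral RNA relative to the reference and remain active with a second carrier, with uptake checked using a fluorescent duplex. Preserved viability and e antigen will not count as proof of specificity. HBsAg will not be normalized to e antigen, which may also respond.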